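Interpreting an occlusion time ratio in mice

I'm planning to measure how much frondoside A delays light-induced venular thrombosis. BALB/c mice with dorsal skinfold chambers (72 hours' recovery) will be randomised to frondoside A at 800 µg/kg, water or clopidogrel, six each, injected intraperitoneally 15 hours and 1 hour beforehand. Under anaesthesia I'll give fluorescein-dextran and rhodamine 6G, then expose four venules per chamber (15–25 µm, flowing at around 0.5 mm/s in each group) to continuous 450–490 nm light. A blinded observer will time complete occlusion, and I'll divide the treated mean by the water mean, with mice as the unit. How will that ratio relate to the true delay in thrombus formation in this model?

Light-and-dye thrombosis was developed in thin, transparent rodent vascular beds like yours. It relies on comparable light and dye delivery producing comparable oxidative endothelial injury, after which platelets build the plug. A test compound that absorbed blue light or quenched reactive oxygen could weaken the injury and look antithrombotic. Frondoside A, however, is a triterpene glycoside with no chromophore at 450–490 nm. Your dose is only about 0.6 µmol/kg, far too little to compete with plasma scavengers.

The method also assumes similar vessels, since wider venules take longer to fill and shear affects platelet deposition. To create a substantial delay, these would have to differ systematically between groups. You are selecting 15–25 µm venules at matched velocity in randomised mice, so the remaining variation should mostly add scatter.

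Your ratio should therefore be a fair estimate of the true fold prolongation of occlusive thrombus formation in this model. A value of 2 means occlusion takes twice as long, counting initiation and growth together, and clopidogrel will confirm that the assay detects a delay. If any venules remain open when observation ends, retain them as censored values and treat the ratio as a lower bound.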